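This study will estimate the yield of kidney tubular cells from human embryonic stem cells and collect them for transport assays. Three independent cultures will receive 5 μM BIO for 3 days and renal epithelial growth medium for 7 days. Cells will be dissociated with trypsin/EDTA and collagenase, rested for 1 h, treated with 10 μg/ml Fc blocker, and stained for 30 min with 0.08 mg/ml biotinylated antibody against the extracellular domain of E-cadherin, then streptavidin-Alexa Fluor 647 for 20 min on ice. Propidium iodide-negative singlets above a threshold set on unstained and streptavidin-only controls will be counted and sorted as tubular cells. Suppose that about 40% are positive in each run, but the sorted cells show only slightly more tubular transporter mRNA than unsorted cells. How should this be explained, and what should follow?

Consider a cell that never became kidney during those ten days. If it stayed pluripotent, or became endodermal or surface epithelium, it still displays E-cadherin. Your antibody binds it correctly and the sorter collects it. Fc blocking and your staining controls can't reveal this, and nonspecific binding isn't needed to explain it. After such a short, broad induction, these cells could easily make up most of your positives. Human proximal tubular cells, meanwhile, express relatively little E-cadherin and may be discarded.

A true tubular cell also has a difficult harvest. EDTA removes the calcium that protects E-cadherin from trypsin, and an hour's rest may only partly restore the epitope. This could lose real positives and bias the percentage, although it wouldn't make the remaining ones kidney-specific. A few hours in suspension might lower transporter mRNA too, but that shouldn't erase enrichment if your unsorted cells were handled alike.

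With 40% positive, even perfect capture would give only about 2.5-fold enrichment, so compare positives directly with negatives. Nevertheless, the likeliest explanation for your slight gain is that you sorted mixed epithelia, and 40% should not be reported as tubular yield. Test both fractions for CDH16, PAX2, PAX8 and transporters, alongside OCT4, SOX17 and TP63. Then sort on a more kidney-restricted marker such as KSP-cadherin (CDH16), excluding TRA-1-60-positive cells, with gentler dissociation and undifferentiated cells as a negative control. Confirm inhibitor-sensitive uptake before starting transport assays, and improve the differentiation if few cells qualify.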